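A neuroscientist would naturally assume that normal behaviour means a brain region has kept its receptors. Yet after a conditional deletion, many neurons there can lack receptor currents while the mouse performs well, possibly because those left can do the work. In general, adequate performance can hide a large shortage.

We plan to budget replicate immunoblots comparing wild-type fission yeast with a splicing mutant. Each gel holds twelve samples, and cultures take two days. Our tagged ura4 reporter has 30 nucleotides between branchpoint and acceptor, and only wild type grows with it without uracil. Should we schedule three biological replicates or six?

Either number presumes measurable product because a function succeeds. When little is needed for success, that presumption fails.

| Mouse | Yeast |
|---|---|
| Task completed | Colony formed |
| Neurons retaining receptors | Transcripts correctly spliced |
| Recordings reveal the shortage | Blots show little protein even in wild type |

Unlike the recordings, these blots must distinguish two shortages. Both may lie near background, so even six replicates could suggest no defect.

**What to schedule:** Settle the reporter before the replicate number, since growth and blotting work over different ranges. Spend one gel on spacings of 12, 16, 21 and 30 nucleotides in both strains, and plate them too. Keep the weak construct for growth. For blots, select an intermediate with a strong wild-type band and a reduced mutant band, even if both strains grow. Run three replicates of that, and use their scatter to plan any more.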